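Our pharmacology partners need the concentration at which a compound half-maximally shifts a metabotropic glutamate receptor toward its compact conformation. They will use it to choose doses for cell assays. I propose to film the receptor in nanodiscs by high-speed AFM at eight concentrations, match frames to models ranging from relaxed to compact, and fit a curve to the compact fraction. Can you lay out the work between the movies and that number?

Your curve depends most on the frame labels. A receptor that moves during scanning presents different poses to different lines. In simulations of another membrane complex in nanodiscs, this reduces the exact-state accuracy of model matching by more than half. Plan for that risk with your receptor.

First, fit a few hundred simulated images of known states, with and without jitter matched to your frames. Keep ordinary matching if the compact state stays distinct from its neighbors. Expect any confusion to fall mostly among nearby states. If it blurs that boundary, book over a month of cluster time plus several GPU days and proceed from these starting values.

1. Run all-atom dynamics of the transition and cluster the snapshots into states.
2. Generate 36×36 images at 0.8 nm/pixel, sampling 1–3 nm tip radii, 5–30° half-angles, tilts within ±20°, all in-plane rotations and ±3-pixel shifts.
3. Create noisy partners, moving each line from the initial pose by Gaussian amounts with standard deviations of 0.9 nm, 2.5° tilt and 5° rotation. Cap these at 1.2 nm, 5° and 10°, and add 0–0.3 nm white noise. The caps must cover the distortion at every dose, because accuracy drops sharply when motion greatly exceeds them.
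4. Train a vision-transformer autoencoder to classify and denoise, using 6.4 million min–max-scaled pairs, 20 epochs, and a loss of 100 × mean squared error plus cross-entropy. For the other complex, such training largely prevents misassignment on images from the same simulator and structures.
5. Test it on held-out trajectories and on real receptors held in two known states.
6. Remove stage height from the titration frames, then center, crop, classify and denoise them.
7. Obtain orientation by fitting the assigned cluster center to the denoised image in 5° steps. This is workable, though its accuracy is unmeasured.

Finally, plot the network's compact fraction against concentration and send your partners the fitted midpoint.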